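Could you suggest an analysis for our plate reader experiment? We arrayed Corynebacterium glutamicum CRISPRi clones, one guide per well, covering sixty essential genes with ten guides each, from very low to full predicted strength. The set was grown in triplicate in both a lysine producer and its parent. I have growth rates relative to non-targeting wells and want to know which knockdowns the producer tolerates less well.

Most people would first rank genes by the area between the strains' curves of growth against guide strength. Do that, but expect it to miss very sensitive genes, where most guides stall both strains and only the weakest expose a difference. Fit the curves with free intercepts and, for every gene, also subtract parent from producer growth at zero predicted strength. Bootstrap both scores across replicates. Report all genes with either 95% interval below zero, however small the area, and check that several weak guides support each intercept hit.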